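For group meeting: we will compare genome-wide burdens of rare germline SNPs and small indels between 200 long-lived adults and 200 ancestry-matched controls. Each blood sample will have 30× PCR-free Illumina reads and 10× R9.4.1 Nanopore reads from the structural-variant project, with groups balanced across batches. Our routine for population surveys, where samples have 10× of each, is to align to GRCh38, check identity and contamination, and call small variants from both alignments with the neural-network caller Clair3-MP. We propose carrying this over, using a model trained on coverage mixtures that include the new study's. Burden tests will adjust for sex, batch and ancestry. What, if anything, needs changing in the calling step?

The design covers the familiar threats to a burden comparison through ancestry matching, balanced batches, and identity and contamination checks. A mismatch between training and study coverage is also addressed. What remains is whether the reason for combining platforms carries over.

At 10× Illumina coverage, a heterozygous allele receives about five reads, and simple sampling leaves roughly 12% of such sites with two or fewer. Even noisy Nanopore reads supply useful evidence there. At 30×, the expectation is fifteen reads, and that fraction falls below one in ten thousand. Across well-mapped sequence, the shortage that justified the routine has essentially disappeared.

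The Nanopore errors remain, however. R9.4.1 reads make systematic indel errors, particularly in homopolymers, where PCR-free Illumina data are much cleaner. A suitably trained model may learn to discount them, but that would mostly recover what Illumina already provides. Training at the right coverage does not establish a benefit. Any residual errors matter because rare-variant burdens accumulate false calls across the genome, and balancing the groups does not remove that noise.

The strongest case for retaining both inputs lies in duplicated and other poorly mapped regions, where long reads can add real variants. Yet 10× provides only about five error-prone reads per allele there, which is weak support for a singleton, and these regions are not a stated target. Combined calling across 400 genomes would therefore add processing and a second error source for an expected gain that is small and localised. Whether it would actually lower accuracy is unmeasured, but the study has little need to take that risk.

I recommend calling SNPs and small indels from the 30× Illumina data alone with an established short-read caller, computing burdens over regions callable in both groups, and keeping the Nanopore reads for structural variants.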